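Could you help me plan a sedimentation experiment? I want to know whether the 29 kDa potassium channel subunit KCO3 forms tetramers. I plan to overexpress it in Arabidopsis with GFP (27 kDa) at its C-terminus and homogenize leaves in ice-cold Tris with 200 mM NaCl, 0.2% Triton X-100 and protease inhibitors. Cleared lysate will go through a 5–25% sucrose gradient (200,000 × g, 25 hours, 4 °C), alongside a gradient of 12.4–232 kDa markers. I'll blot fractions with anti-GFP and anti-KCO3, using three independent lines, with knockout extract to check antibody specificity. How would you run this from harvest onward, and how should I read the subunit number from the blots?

Homogenize fresh leaves cold, solubilize for 30 minutes, clear, and layer about 300 μL onto a 12 mL gradient containing Triton. Spin alongside markers in matching buffer, collect about 24 equal fractions, and blot. Locate the peak of the 56 kDa band recognized by both antibodies. Sedimentation near 224 kDa suggests four subunits in the solubilized complex, 112 kDa two, and 56 kDa one.

GFP is unlikely to block assembly despite its size, because it hangs from the cytosolic tail, outside the membrane helices, and potassium channels generally tolerate such fusions. Shape and bound detergent make the masses approximate, so assign the nearest of these twofold steps across your three lines.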